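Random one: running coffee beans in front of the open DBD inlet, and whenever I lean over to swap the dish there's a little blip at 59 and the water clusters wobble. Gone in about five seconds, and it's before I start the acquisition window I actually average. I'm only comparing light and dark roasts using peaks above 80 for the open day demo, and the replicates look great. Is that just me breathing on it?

Yes, that's almost certainly you. Breath contains acetone, which appears protonated at m/z 59, and enough moisture to shift the water clusters briefly. Leaning over also disturbs the air reaching the inlet, which adds to the wobble.

It isn't a problem for your comparison. The blip clears before the window you average, it sits below the peaks you use, and your replicates agree, so there is nothing to fix or rerun. Just keep leaving that short pause after each swap, or about ten seconds if you'd like an easy rule for helpers.

On the open day, keep visitors a step back while you acquire, since their breath and perfume can reach the inlet too. Between coffee runs, though, breathing gently towards it and watching 59 jump would make a nice extra demo.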